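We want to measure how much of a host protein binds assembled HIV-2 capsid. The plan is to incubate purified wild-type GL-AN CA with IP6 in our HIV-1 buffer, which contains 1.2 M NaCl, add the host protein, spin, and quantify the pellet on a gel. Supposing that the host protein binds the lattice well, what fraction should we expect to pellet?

Predicting a large fraction wrongly takes the lattice for granted. Expect a signal near background.

Let C be total CA, a the fraction assembled and n the sites per assembled subunit. The concentration of sites that can pellet is S = naC. With independent sites in excess, the bound fraction is

f = naC / (Kd + naC).

As a approaches zero, so does f, however tight the binding. GL-AN CA assembles little or not at all in NaCl near this concentration, even with IP6, so a good binder would resemble a nonbinder.

The method must therefore raise a first. Molar glutamate with IP6 starts assembly within minutes, giving mainly spheres below pH 7. For cones and tubes, hold 200 µM CA at 37 °C for an hour in 1 M potassium glutamate, 50 mM potassium HEPES (pH 7.0) and 1 mM IP6.

Labs' findings vary, so compare 1 M sodium glutamate with 1 M and 3 M NaCl in otherwise identical reactions. Aggregates also pellet, so inspect each by electron microscopy. Then measure binding using a condition that gives ordered particles.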